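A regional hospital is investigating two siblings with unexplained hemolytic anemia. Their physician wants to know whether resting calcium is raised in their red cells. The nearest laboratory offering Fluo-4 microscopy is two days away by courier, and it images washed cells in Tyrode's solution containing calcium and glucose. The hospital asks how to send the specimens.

Request fully filled citrate-phosphate-dextrose-adenine (CPDA) tubes, shipped at 4°C without freezing, with identically treated healthy blood. Ambient heparin seems more physiological, but cells kept warm in heparin or EDTA run short of fuel and grow leaky, which can mimic disease. CPDA feeds them and cooling reduces their needs, while chelation hardly affects the baseline once calcium is restored. Experience differs among laboratories, so first compare fresh and two-day-old aliquots from patients and controls. Cold-sensitive disorders such as cryohydrocytosis need separate validation. If drift rivals the expected abnormality, have the siblings travel instead.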